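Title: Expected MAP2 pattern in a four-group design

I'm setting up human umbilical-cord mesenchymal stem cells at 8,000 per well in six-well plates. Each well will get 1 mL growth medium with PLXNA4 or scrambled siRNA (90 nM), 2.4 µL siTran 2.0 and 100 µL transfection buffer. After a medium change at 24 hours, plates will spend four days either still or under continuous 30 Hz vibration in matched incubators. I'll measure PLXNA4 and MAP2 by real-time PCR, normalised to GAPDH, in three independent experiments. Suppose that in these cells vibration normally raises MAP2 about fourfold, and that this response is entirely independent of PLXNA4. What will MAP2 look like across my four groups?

If the vibration response is independent of PLXNA4, removing that transcript cannot itself blunt MAP2 induction. Any departure would have to come from the transfection procedure.

One possibility is toxicity. At roughly 800 cells per square centimetre, the cultures are sparse, so each cell receives a relatively generous dose of complexes. To erase the response, that exposure would have to leave the cells persistently unhealthy. The reagent volume is modest for a six-well plate, however, exposure occurs in growth medium, and four days follow the medium change. Some loss of cells and RNA yield is more plausible than loss of a fourfold induction, and the scrambled groups share the same burden.

Another is off-target silencing, since 90 nM is fairly high and a scrambled sequence does not control for sequence-specific effects. The PLXNA4 siRNA would nevertheless have to hit MAP2, GAPDH or the responsible pathway strongly to alter the pattern. Most off-target changes are modest, and nothing here points to such a hit.

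With still, scrambled cells set to 1, MAP2 should be about 1 in still PLXNA4-siRNA cells, about 4 in vibrated scrambled cells and about 4 in vibrated PLXNA4-siRNA cells. PLXNA4 mRNA should be lower in both targeted groups than in their matched scrambled controls. For MAP2, the expected result is a main effect of vibration, with no appreciable siRNA effect or interaction.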